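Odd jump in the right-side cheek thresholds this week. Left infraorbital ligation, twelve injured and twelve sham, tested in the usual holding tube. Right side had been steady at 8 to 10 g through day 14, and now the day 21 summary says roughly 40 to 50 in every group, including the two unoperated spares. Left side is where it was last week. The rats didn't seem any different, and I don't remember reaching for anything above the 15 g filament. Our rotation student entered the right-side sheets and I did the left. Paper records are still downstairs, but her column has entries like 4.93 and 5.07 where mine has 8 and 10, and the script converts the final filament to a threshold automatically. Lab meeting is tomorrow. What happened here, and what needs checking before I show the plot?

This is almost certainly a units mix-up. Your student entered the handle codes, which are logarithmic, while you entered grams. On a standard set, 4.93 is the 8 g filament and 5.07 is the 10 g, so those readings match your earlier ones. A jump confined to her column, including the unoperated spares, fits that too.

The codes don't explain 40 to 50 by themselves, though. Read as grams they would give about 5, and properly converted they give roughly 8 to 12. Trace one rat through the script to find the remaining step. Multiplying by 9.8 to get millinewtons would give about 48 to 50, but check whether the left side gets the same treatment, and look for a failed lookup or a default value too.

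Fetch the paper sheets today and confirm the filaments, animal IDs, sides and any response sequences. Keep the original file, convert her entries in a copy using your kit's chart (4.56 is 4 g, 4.74 is 6 g and 5.18 is 15 g), and rerun. Calculate a few thresholds by hand, and check any earlier sessions she entered.

If they agree, show the corrected plot, with no need to retest. Otherwise, show the right side through day 14 and mark day 21 as pending. Afterwards, make the script reject anything outside your list of filament forces.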